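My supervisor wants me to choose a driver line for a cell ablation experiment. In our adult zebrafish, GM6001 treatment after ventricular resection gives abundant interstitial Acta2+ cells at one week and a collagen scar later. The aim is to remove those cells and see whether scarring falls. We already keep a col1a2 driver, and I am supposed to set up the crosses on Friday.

First I must co-stain Acta2 in treated col1a2 reporter hearts and, excluding vessels, divide double-positive cells by all Acta2+ cells. I expect almost no overlap, meaning our driver would miss the intended targets. That expectation rests on one reporter, so I will also check tcf21.

Calling these cells "myofibroblast-like" would steer us wrongly, because Acta2 does not track fibroblast activation here. Activated fibroblasts express more postnb and fn1a/b without detectably more acta2. They might still build scar, so ablating them could reduce it and falsely implicate the Acta2+ cells. The crosses can wait.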